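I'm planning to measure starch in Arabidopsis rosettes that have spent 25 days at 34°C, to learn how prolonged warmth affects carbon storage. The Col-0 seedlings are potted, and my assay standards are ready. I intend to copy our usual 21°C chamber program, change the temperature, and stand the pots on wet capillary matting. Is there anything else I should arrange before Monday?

Arrange to keep relative humidity at 80% or more for all 25 days. Above about 32°C, ordinary chamber air can stall growth despite wet matting, probably because leaves lose water faster than roots replace it. You could be assaying water-stressed plants, although humid air permits vegetative growth even at 36°C. Install a humidifier, verify humidity and temperature at leaf level, and keep the controls near 60% for similar evaporative demand. Evidence for the exact cutoff is thin, so first check that a few spare plants keep making leaves.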